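Can a measurement improve while the thing it measures stays the same? Some dopamine brain scans are stretched to a standard size and scored from a fixed number of their brightest voxels. Stretching leaves small-headed people with an oversized target region, so only its bright core is sampled, and binding reads high.

Mice with compressed spinal cords offer a second case. Short steps and a wide stance are scored as weakness, yet a stronger group can walk worse, probably because it is guarding against pain. In each case, groups differ in a side trait that feeds the score.

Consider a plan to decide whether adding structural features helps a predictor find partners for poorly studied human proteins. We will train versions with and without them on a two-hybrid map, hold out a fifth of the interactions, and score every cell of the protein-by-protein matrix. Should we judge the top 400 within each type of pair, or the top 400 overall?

An overall ranking mixes categories with different success rates, and whichever method leans towards the richer category will look more skilful. That leaning corresponds to head size or pain, and precision to the scan or gait score. The rich category here is the matrix diagonal, where each protein meets itself and positives can be tens of times denser. If the new features merely promote self-pairs, we will wrongly credit them with finding partners. Retesting at the bench won't expose this, since true homodimers confirm.

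Judge each type separately, because success on the diagonal says little about success off it. First count self-pairs in both lists. Then exclude the diagonal and training pairs, drop self-interactions from the held-out positives, and refill each list to 400. Recompute precision and the area under the precision-recall curve. Assess self-pairs against random self-pairs, and credit the features with better partner finding only if their advantage survives off the diagonal.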